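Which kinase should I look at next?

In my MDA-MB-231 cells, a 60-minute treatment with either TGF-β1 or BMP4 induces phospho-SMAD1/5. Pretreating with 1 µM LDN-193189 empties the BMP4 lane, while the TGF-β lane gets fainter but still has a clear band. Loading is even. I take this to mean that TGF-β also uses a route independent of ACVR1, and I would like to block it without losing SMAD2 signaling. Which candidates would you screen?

Best answer: Hold off on screening, because that pattern is expected and does not establish ACVR1 independence. LDN-193189 suppresses this signal only partially when TGF-β is the ligand. The inhibited receptor may still serve as a docking site where TGFBR1 reaches SMAD1/5, although that remains a hypothesis. Switching to dorsomorphin also leaves a band.

Keep your 1 µM LDN-193189 and supplement it with SB-431542 across 0.125–0.25 µM. SMAD2 phosphorylation tolerates this slight TGFBR1 inhibition much better than SMAD1/5 phosphorylation does.

Harvest at the peak, normally about an hour. Alongside your BMP4 controls, run untreated cells and TGF-β with vehicle, each compound, both compounds, or 10 µM SB-431542, which blocks both outputs. Express each normalized phospho-signal as (inhibited − unstimulated) / (TGF-β alone − unstimulated). You want the lowest dose giving about zero for SMAD1/5 and close to one for SMAD2.

Finally, confirm that ID1 and ID3 lose most of their induction while JUNB still responds. A weakened JUNB response means you should reduce the SB-431542.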